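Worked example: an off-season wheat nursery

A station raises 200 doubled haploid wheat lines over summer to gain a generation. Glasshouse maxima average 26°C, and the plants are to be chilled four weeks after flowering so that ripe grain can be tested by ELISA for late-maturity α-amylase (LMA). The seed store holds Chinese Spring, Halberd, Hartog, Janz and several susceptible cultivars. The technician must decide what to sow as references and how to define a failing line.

Hartog and Janz should define failure, because they usually remain low after chilling. Sow chilled and unchilled replicates every run. Provided both remain low and chilled susceptibles read clearly higher, fail entries exceeding the chilled pair's mean log optical density plus three standard deviations.

Chinese Spring and Halberd could inflate this boundary, since summer chilling can overcome these tall wheats' 7B (LMA-1) resistance. Warm growth, which on its own suppresses LMA in semi-dwarfs, can strengthen the shock response and alter rankings. Reports conflict, so check locally by growing these two under both treatments.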